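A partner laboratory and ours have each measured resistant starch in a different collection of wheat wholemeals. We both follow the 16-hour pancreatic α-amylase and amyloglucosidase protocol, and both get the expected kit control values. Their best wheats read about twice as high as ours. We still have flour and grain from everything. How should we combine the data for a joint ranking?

These numbers arise by digesting flour and counting whatever starch survives as resistant. Anything that slows digestion therefore raises the result. With wheat wholemeal, a different α-amylase lot can be enough to double it, even at the same labelled activity, while purified starch and kit controls read much as before. Your twofold gap does not yet show whose wheats are higher.

1. Exchange the lot numbers on the enzyme bottles. Don't pool values directly if the lots differ or cannot be traced.
2. Bring the collections to one bench and secure enough of one lot for them all. Compare identically milled samples side by side on a dry-weight basis, with at least three biological replicates.
3. Share stored aliquots of normal and high-amylose reference wholemeals, and run them with the kit controls every time at both sites.
4. Rerun the comparison with another lot before stating any fold difference. This is essential because each flour can shift by its own amount. A nearly twofold advantage can become a near tie even when the samples share a rack. Present discordant lots separately and keep only conclusions common to both. The large contrast between normal and high-amylose wheat is likelier to survive.
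5. To link the existing data, or before either site changes lots, digest identical flours with both enzymes over several runs, using otherwise identical reagents. Take ln(their lot's result/your lot's result) for each flour in each run. Back-transform each flour's mean and confidence limits with the exponential to obtain its conversion factor.
6. Convert the datasets with one factor only if it fits across flours. If it doesn't, or an original lot is unavailable, rely on the joint reassay.
7. Follow up discrepancies by testing both lots on starch purified from the same grain. Matching starch values alongside mismatched wholemeal values suggest a matrix effect, but your ranking must still use flour values.

Little is known about how frequent or how large these shifts can be, and neither laboratory can assume its lot is the right one.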